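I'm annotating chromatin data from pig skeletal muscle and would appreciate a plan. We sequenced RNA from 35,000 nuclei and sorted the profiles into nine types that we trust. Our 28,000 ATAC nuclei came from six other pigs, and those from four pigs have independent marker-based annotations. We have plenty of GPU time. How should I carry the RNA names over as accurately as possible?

Integrate with unsupervised GLUE first, and bring in your nine labels only afterward, through a 30-nearest-neighbor classifier fitted to the RNA coordinates. Supply unbinarized counts and peak–gene links built from the pig genome annotation.

Trustworthy labels make it tempting to train the embedding to predict them. However, a model can become excellent at sorting RNA profiles while placing ATAC profiles less accurately among them. Most integration methods gain nothing dependable from that addition, and GLUE is especially liable to lose accuracy, even on types found in both assays.

Your spare GPU time can settle the matter for muscle:

1. Add λ times the RNA-label cross-entropy to GLUE's objective, with zero as the control.
2. Run every weight with the same set of seeds and the same neighbor readout.
3. Select the weight on two annotated pigs, using ATAC recall averaged over shared types.
4. Compare it with the control on the other two annotated pigs.

I expect the control to win, although only your runs can give the margin. Switch only for an improvement larger than the seed-to-seed scatter.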